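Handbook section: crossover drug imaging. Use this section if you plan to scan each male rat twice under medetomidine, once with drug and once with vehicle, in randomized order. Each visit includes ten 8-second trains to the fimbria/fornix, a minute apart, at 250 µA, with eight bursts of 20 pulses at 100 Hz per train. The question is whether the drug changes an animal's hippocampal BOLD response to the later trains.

In this preparation, the first hippocampal response lingers in about half of sessions and is brief in the rest. Lingering sessions also give larger late responses, even after baseline correction. Rats can switch between visits, so pairing does not prevent a false drug effect.

1. Normalize each stimulated-side dorsal hippocampal trace to its initial baseline and overlay them, because averages hide the split.
2. With treatment concealed to keep calls impartial, classify every visit by whether the signal recovers before train two. Report counts per treatment to expose any imbalance.
3. Average 100 × (signal / baseline − 1) over trains five to ten. Use the 12 seconds before each train as baseline, so leftover elevation isn't counted.
4. Compare classes among vehicle visits separately for each region, since regions behave differently. Pool if they closely agree, or if the study shows only one pattern.
5. If they differ or visits are too few, first try comparing treatments within a class, which is feasible but of unproven benefit.
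6. Restriction can lose half the sessions, break pairs and introduce bias if the drug shifts the pattern, so report the all-session result beside it.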